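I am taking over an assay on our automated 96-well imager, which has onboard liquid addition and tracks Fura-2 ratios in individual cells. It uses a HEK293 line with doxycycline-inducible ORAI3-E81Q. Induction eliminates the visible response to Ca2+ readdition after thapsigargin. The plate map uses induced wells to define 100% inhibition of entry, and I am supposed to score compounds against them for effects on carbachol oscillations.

I should put true zero-entry wells on every plate and judge the induced cells against them during carbachol stimulation. A pore mutant can flatten the add-back while only partly suppressing oscillations, probably because influx that Fura-2 misses still replenishes the stores. That would put my 100% mark in the wrong place. Nor can I borrow the answer from another line, since the related ORAI1-E106Q may leave HEK293 cells spiking while largely stopping HSG salivary cells.

1. I'll titrate carbachol, starting around 10 µM, until most uninduced cells oscillate. Then I'll record uninduced, induced and zero-entry wells for about 15 minutes in 2 mM Ca2+. ORAI triple knockouts or wells with 5 µM Gd3+ will define zero. Mutant expression needs to be similar across the wells I compare.

2. I'll have the instrument dispense 5 µM Gd3+, final concentration, into some induced wells during spiking, and buffer into others. If only Gd3+ stops the spikes, residual entry probably supported them. Triple knockouts should show no further inhibition.

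3. In wells without Gd3+, I'll finish with thapsigargin to relate each cell's spiking to its maximal entry.

4. My script will label repeated spikes returning to baseline as oscillating, a signal holding at least 25% of the initial peak for five minutes as plateau, and remaining cells with at most one spike as nonresponding. It will export fractions per well and frequency among oscillators. I need all of these because partial inhibition can convert plateaus into oscillations.

5. Where responses run down, I'll repeat with 1 mM Gd3+, which blocks extrusion as well as entry. Restored oscillations would indicate that release and reuptake still work.

Residual influx with mutants is an inference, and the evidence for persistence covers only short carbachol recordings in HEK293 cells. This pilot plate will show whether our induced line actually reaches the zero reference.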